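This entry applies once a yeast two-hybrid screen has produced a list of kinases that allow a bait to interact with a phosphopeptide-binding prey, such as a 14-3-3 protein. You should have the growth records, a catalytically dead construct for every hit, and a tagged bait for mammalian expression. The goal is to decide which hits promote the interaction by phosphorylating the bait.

1. Repeat each hit with dead-kinase and empty-prey controls, to remove irreproducible or prey-independent signals.
2. **Keep hits whose dead mutant grows, and log phosphorylation as undetermined.** One kinase can both bridge the partners and phosphorylate the bait, and bridging alone may give full growth.
3. Co-immunoprecipitate both kinase forms with prey. Association makes bridging plausible, although phosphorylation remains possible.
4. Co-express bait with active kinase, dead kinase or vector in mammalian cells, confirming similar expression. Divide the immunoprecipitated bait's phosphoprotein stain by its total protein signal, which needs no known site.
5. Measure bound bait relative to input on immobilized recombinant prey, to see whether binding also changes.
6. Advance kinases whose active form exceeds both controls in both assays beyond replicate variation, regardless of dead-mutant growth. Write "not detected" for negatives, because the stain can miss single sites.
7. Titrate both forms in a functional assay. Begin with candidates that needed activity in yeast and do not bind prey, as they are simplest to interpret.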